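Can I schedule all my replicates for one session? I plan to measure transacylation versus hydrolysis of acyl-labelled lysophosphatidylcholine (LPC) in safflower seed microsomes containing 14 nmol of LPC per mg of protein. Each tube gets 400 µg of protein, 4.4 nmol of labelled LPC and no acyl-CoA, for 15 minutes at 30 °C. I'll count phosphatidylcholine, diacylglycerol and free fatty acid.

Best answer: Committing everything to one substrate dose made me pause, because a reaction fed too heavily can return less of the desired product. With LPC, a large excess can apparently tip the label toward free fatty acid and hide transacylation.

That requires an addition well above what the membranes already hold. Yours hold 5.6 nmol per tube and receive 4.4, or 11 nmol/mg, a level that works in this tissue.

So book the single session and keep your dose. Analyse as usual, adding diacylglycerol counts to those of phosphatidylcholine, from which it probably arises. For nanomoles, allow for the unlabelled pool by using 4.4/(4.4 + 5.6), or 0.44, times the stock specific activity.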